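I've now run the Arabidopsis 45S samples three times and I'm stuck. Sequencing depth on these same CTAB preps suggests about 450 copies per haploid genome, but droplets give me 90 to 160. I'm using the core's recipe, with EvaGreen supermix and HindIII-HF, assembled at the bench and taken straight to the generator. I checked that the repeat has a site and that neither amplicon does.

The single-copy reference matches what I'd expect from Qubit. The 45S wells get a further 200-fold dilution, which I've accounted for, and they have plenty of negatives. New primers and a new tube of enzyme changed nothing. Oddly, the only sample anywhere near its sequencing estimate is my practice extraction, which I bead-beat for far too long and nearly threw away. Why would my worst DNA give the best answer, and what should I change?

Your bead beating probably did the job that the enzyme is failing to do, which is separating the tandem repeats. A fragment carrying several 45S copies enters one droplet and counts once. The units are about 10 kb, so ordinary CTAB fragments of 30 to 50 kb would give just your threefold to fivefold shortfall, while leaving the single-copy reference unaffected.

The likeliest reason is that HindIII-HF may barely cut in QX200 EvaGreen Supermix at room temperature. Try holding the assembled reactions at 37 °C for 15 minutes before making droplets, since cutting afterward cannot separate the copies. Methylation is the other candidate. Silent plant rDNA is heavily methylated, including outside CpG, and HindIII can be hindered by methylation of the cytosine in its site despite being listed as CpG insensitive. A fresh tube would fix neither problem.

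Warming may not separate every repeat, so I would also digest about 200 ng with 10 to 20 U in 20 µL of the recommended buffer for two hours at 37 °C. Make both the reference and 45S dilutions from that digest, using low-bind tubes and carrier for the large dilution. Keep the digest to a tenth of the reaction volume or less, because its salts can interfere.

Try this first on one good prep and your practice extraction. Compare the current recipe with and without warming, the HindIII predigest, and a predigest with an enzyme whose site contains no cytosine, such as MseI or DraI, after checking that it cuts the repeat and spares both amplicons. If both predigests raise the count, the bench digestion was the problem, and warming alone will do if it matches them and blanks stay clean. If only the alternative enzyme works, methylation is likely, and you should switch enzymes. The practice sample should change little.

To check cutting in your own mix, incubate about 140 ng of good DNA with 5.5 U in 22 µL of 1× supermix for 15 minutes at each temperature. Run both on a gel beside uncut and predigested DNA, looking for the high band to become a smear.

If neither predigest works, CTAB carryover may be inhibiting the digests, so clean up the DNA and repeat. Your fallback is controlled shearing to about 3 to 5 kb, checked on a gel, with short amplicons of similar length so that breakage affects both equally. Once two different treatments agree, trust that value even if it is not quite 450, because sequencing depth has its own biases.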